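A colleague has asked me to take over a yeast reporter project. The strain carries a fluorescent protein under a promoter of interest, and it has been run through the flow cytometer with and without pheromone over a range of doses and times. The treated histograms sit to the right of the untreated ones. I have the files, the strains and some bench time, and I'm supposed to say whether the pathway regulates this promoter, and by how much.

What I'm missing is how far an unregulated promoter would have shifted. Cells responding to pheromone change shape and hold more reporter in general, around three to four times as much in sensitized backgrounds. That factor multiplies any specific effect, so a simple ratio could exaggerate induction or even conceal repression.

Could I argue my way around it? The general rise follows dose and can move the entire population. A STE12 knockout would abolish it along with real induction. A FAR1 knockout would prevent arrest, but the cells would still shmoo and brighten. None of that helps me.

So my first job is to put the same fluorescent protein under the PGK1 and TDH3 promoters, keeping the locus and background identical. I'll repeat every dose and time with those two, the test strain and a strain with no reporter. I'll collect side scatter as a stand-in for size and morphology, and check that the old gates aren't cutting off shmoos.

For each sample, F will be fluorescence minus the autofluorescence from the same treatment. I'll note the raw ratio, R = F(treated)/F(untreated). Then I'll divide F by side scatter, both in linear units, and form the same ratio from those values. The constitutive strains ought to fall back to about one. If they don't, I can't rely on scatter as the correction.

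Their raw ratios also give me B, the general rise in my own strain at each dose and time. I'll calculate R/B as a second estimate, including the replicate error from both.

If the corrected answer is near one, I'll report no detectable specific regulation. If it's clearly higher or lower, I'll check the mRNA. Either way, I'll show raw and corrected figures. Until then, I can say only that fluorescence per cell rose, and that these data don't separate promoter regulation from a general increase.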